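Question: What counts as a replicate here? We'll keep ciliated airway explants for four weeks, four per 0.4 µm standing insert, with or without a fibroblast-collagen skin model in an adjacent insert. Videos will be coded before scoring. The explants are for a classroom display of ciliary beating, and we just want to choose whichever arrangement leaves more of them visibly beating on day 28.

Best answer: Subjective scoring would be the first worry, but coded videos handle it. Your layout also keeps mobile cells near another tissue for weeks. Fibroblasts can enter a neighbouring insert in that time and cover specimens with cells and matrix. Results vary among labs, so anyone claiming a soluble effect, or measuring the recipient's own growth, should check separation.

You are claiming neither. Fibroblasts can't imitate beating cilia, and if their arrival helps, harms or hides the beating, that is a real part of how well the arrangement serves your class. Your choice comes out right whether or not they cross.

So use the ordinary design. The well is the replicate, since its four explants share medium. Spread each animal's explants across both arrangements, score the fraction beating per well, and compare arrangements with animal as a block.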